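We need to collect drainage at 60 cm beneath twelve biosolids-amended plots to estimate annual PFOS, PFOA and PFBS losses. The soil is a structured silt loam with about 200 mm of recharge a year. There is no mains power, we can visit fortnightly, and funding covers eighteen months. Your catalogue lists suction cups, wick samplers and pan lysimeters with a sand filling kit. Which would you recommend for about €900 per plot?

I would choose wick samplers, one per plot if the installed price fits. They need no power and collect both matrix and macropore flow, giving the volume and concentration needed for annual loads.

1. Install them sideways from a trench beneath undisturbed soil, without contact sand, with about 50 cm of vertical wick drop, matched to your soil.
2. Size HDPE bottles for a wet fortnight. A 30 by 30 cm collector yields 4.5 L from 50 mm of drainage, so allow 10 L.
3. Avoid PTFE, and test wicks for blanks and PFOS recovery against bromide at realistic unsaturated flow. Extract them when the study ends.
4. Allow a few months for settling, and check volumes against a water balance.

Pans are better for mainly saturated flow, but otherwise undercollect. Skip the sand kit, because drained sand holds PFOS at air-water interfaces. The delay is uncertain, but at roughly 65 mm of drainage per centimetre, a few centimetres could hide a year's PFOS loss. Suction cups suit supplementary concentration measurements, but miss macropore flow and drainage volume.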